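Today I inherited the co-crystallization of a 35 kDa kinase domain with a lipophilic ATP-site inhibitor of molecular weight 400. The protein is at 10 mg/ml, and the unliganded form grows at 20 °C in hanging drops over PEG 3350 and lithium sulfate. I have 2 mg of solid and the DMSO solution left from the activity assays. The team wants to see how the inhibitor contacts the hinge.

Ordinarily I would pipette in the DMSO solution, but an elevenfold dilution strips away most of its dissolving power. The inhibitor could then come down so heavily that nothing grows.

I will therefore also dissolve 1 mg in 250 µl of 25% Cremophor EL, 24.5% ethanol, 40% PEG 400 and 5 mM Tris-HCl pH 8.0, making 10 mM. The likely benefit is that surfactant micelles still hold inhibitor in the aqueous drop. One row gets this stock and another gets 10 mM in DMSO, each at 0.2 µl added to 1 µl kinase plus 1 µl reservoir.

Both rows need a drop without kinase to reveal insoluble inhibitor, and one without inhibitor to show whether the kinase tolerates the conditions. With so little evidence that the recipe transfers between proteins, I cannot skip these.

Heavy precipitate from DMSO will send me to the new vehicle before I risk occupancy with a smaller dose. Should DMSO deliver the complex, I will keep it. I will model hinge contacts only after seeing the inhibitor in an omit map.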